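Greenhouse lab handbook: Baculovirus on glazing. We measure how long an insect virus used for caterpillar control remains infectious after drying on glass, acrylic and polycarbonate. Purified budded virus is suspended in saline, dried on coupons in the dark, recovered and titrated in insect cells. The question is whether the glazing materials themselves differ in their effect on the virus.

Most people would first pipette an identical drop onto every coupon. However, drops that bead pack virus into less area, and denser deposits stay infectious longer. The resulting ranking could simply follow wettability.

1. Measure the footprint of 2 µL of saline on each material from scaled photographs, because the wetted area determines density.
2. Choose one target in infectious units/mm², several logs above detection, so that there is a decline to follow.
3. Deliver that density everywhere, since recording footprints alone removes no bias. Preferably, cover equal marked areas with equal doses and volumes, checking that coverage holds. Otherwise, use concentration = target density × footprint / drop volume, and report the unequal doses and drying times.
4. Run a tenfold lower density too. Applying this approach to baculovirus and plastics is an extrapolation, so measure the effect yourself.
5. Hold temperature and humidity constant, because both affect survival, and estimate times to a common detection limit with confidence intervals.
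6. Compare materials at equal density, where remaining differences suggest effects beyond spreading. Do not extend the conclusions to soiled or continuously wet glazing.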